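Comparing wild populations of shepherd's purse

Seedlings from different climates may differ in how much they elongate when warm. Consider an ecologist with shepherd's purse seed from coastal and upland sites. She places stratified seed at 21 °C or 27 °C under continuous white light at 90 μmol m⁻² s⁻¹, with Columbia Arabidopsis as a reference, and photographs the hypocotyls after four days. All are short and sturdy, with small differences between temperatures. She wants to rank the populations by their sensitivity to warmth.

A ranking is useful only under conditions that allow a substantial response. In young Columbia seedlings without long nights, bright white light acts through CRY1 to conceal most warm elongation, and even moderate light can remove half. The ecologist's small differences may therefore reflect her cabinet settings.

1. Select light level, timing and photoperiod as a set. For Columbia in continuous light or long days, use about 10 μmol m⁻² s⁻¹ when treatment begins straight after stratification. To work near 100, hold all plates at 21 °C for four days, then shift half to 27 °C for four days. In eight-hour days, warmth can roughly triple length even at 150 without a cool start.

2. Run a pilot at several intensities, since these settings are only starting points for another species. Include Columbia and its cry1 mutant beside the wild material. Without long nights, a weak Columbia response paired with a strong cry1 response calls for dimming or cool pre-growth. After either change, cry1 may have the smaller percent response. Compare short and long days as well, because their effects vary between setups.

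3. If the question concerns phytochrome, avoid cryptochrome interference by using monochromatic red light at 10 for four days. Columbia should more than double in continuous light or long days and respond less in short days.

4. Measure at least 30 seedlings per group in three biological replicates. Percent increase is 100 × (L27 − L21)/L21, where L is mean length. Divide by the reference's increase to obtain a relative response, and give absolute lengths, since naturally tall populations score lower for the same gain.

5. Match Arabidopsis controls to the regime. Following white-light transfer, expect almost no response from pif4 and about a third of normal from phyB. In continuous red, expect almost none from phyB and about two-fifths from pif4.

The evidence behind the white-light settings and the cry1 reversal is narrow, and 10 is not an established optimum. Let the pilot decide, and state the conditions with any ranking.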